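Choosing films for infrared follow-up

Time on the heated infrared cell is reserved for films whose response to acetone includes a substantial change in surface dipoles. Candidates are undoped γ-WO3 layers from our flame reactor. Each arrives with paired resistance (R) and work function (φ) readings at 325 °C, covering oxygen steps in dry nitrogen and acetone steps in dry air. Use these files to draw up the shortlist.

1. Inspect each film's oxygen steps before fitting anything. Require R and φ to increase reversibly with oxygen, and ln R to follow φ linearly. This oxide can give a curve that doubles back, possibly because oxygen adsorbs as molecules. That behavior is not widely documented, so judge every film individually.

2. Archive failing curves without a calibration line. The customary subtraction of an oxygen line would create apparent dipole shifts whose sign and size depend on the points selected.

3. Regress Δφ on kT·ln(R/R_air) for acetone alone, using kT = 51.5 meV. With oxygen constant, this plot may still be straight. Its slope m then describes transduction better, with values near one fitting depletion control.

4. Evaluate the affinity shift as Δχ = Δφ − m_ref·kT·ln(R/R_air), provided the bulk is unchanged. Unless m_ref has independent validation, use a plausible range. An error of 0.1 produces about 12 meV per resistance decade, while using acetone's own slope removes any proportional dipole signal by construction.

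5. Shortlist films whose shifts exceed probe noise throughout that range. Mark the others as unresolved, because their ranking depends on the assumed slope.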